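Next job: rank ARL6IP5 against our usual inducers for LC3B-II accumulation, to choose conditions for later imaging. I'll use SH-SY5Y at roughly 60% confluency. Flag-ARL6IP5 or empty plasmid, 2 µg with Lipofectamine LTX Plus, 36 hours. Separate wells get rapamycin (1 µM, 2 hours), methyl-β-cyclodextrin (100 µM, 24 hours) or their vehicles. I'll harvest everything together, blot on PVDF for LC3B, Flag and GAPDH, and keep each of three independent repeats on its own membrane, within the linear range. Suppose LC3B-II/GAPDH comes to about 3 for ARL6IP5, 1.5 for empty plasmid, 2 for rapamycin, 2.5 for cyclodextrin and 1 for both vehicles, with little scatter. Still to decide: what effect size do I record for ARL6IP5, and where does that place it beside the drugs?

Each treatment needs to be divided by its own control. Could the lipid transfection itself be raising LC3B-II? The empty plasmid reads 1.5 against 1 for the vehicles, so the procedure does appear to contribute. However, those wells received the same reagent, DNA amount and 36 hours as the ARL6IP5 wells, so using them as the denominator accounts for it. Dividing by vehicle would credit that background to the protein.

ARL6IP5 therefore gives 3/1.5 = 2-fold, rapamycin gives 2/1 = 2-fold, and cyclodextrin gives 2.5/1 = 2.5-fold. I'll calculate these ratios within each membrane and then summarize the three repeats. With little scatter and signals in the linear range, that is enough to rank these particular doses and times for imaging. The ARL6IP5 wells contain the most LC3B-II overall, but they start from a higher baseline.

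I'll record ARL6IP5 as a 2-fold increase in LC3B-II over empty plasmid, which puts it level with rapamycin and a little below methyl-β-cyclodextrin at 2.5-fold.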